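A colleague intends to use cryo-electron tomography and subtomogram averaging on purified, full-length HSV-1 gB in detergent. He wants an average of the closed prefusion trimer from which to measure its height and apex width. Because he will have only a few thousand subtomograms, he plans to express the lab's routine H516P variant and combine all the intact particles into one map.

The imaging plan is reasonable, but this variant would give him the dimensions of the wrong state. H516P holds solubilized, full-length gB in an open, primed conformation however it is imaged, and swapping to N511P has the same effect. Wild type is mostly closed and would suit a study of native detail, though it needs sorting. Since he wants overall dimensions from one pooled average, uniformity matters more than a small distortion at the residue 392 loop. He should remove the proline, add the S392C/A527C disulfide, and collect his tilt series on that protein.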